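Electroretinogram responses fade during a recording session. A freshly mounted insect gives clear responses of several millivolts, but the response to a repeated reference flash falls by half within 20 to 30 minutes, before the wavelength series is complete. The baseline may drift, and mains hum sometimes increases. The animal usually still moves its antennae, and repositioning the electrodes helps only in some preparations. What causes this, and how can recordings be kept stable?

The likeliest cause is drying at the electrode contacts. Rising resistance would explain the fading response, drift and hum together, even in a healthy insect. When the response drops, rewet each contact in turn without moving it. Immediate recovery identifies the culprit.

- For drying contacts, use a small bead of electrode gel on the cornea, check capillaries for bubbles, and seal around the reference insertion with petroleum jelly. Keep damp tissue nearby.
- If rewetting fails, allow five to ten minutes of darkness. Recovery indicates light adaptation, so use dimmer flashes of about 100 ms, spaced 10 to 30 seconds apart.
- If drift persists, test both electrodes in saline. Drift there suggests that silver wires need rechloriding or a connection is poor.
- If the electrodes are stable and darkness doesn't help, suspect a declining preparation, which antennal movement does not exclude. Feed beforehand, minimise chilling and hot wax, and leave the spiracles and abdomen free.

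On the next run, dark adapt for 15 to 20 minutes and start once three reference responses agree within about 10%. Randomise wavelength order and repeat the reference every four or five flashes. You can correct modest decline by interpolating between references, but repeat any block that falls by more than about 20%. If fading continues, split the series into ten-minute blocks and refresh the contacts between them.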